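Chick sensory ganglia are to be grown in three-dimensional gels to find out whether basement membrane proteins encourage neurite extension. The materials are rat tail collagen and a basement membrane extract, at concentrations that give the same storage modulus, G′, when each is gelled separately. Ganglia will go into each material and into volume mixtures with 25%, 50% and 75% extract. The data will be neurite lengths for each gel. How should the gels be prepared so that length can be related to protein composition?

Measure G′ in all three mixtures and both pure gels before embedding any ganglia.

**1. Why are the two pure values insufficient?**

Equally stiff ingredients need not produce an equally stiff mixture. Dilute pig skin oligomeric collagen combined with similarly stiff Matrigel is softer than pure collagen at 50% and 75% Matrigel. At 25% there is no clear softening, though the evidence cannot exclude a modest fall. Whether rat tail collagen behaves this way is not established, so these gels need their own check. Without it, a neurite response to stiffness could be mistaken for a response to ligands.

**2. How is the check done?**

First decide how large a difference in G′ the experiment can tolerate, since a non-significant test does not demonstrate agreement. Reserve one extract lot, because lots vary. Begin with the pure gels and the 50:50 mixture, then test the other two. Polymerise each sample on the rheometer for 30 minutes at the cultures' gelling temperature, normally 37 °C. Read G′ at 1 Hz and 1% strain, in triplicate.

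Calculate each component's final concentration as its stock concentration multiplied by its volume fraction. The three mixtures retain three quarters, half and a quarter of the collagen concentration. Examine fibril length and branching by confocal reflection microscopy. To learn whether the extract does anything beyond diluting collagen, compare each mixture with collagen diluted equally in buffer.

**3. What should be done if a mixture is too soft?**

Try a stronger collagen stock first, choosing its concentration as the desired final concentration divided by the collagen volume fraction. The extract is still diluted and this may not achieve a match, so repeat the measurement. Even matched gels may differ in fibril structure. Describe the series as equally stiff only if its values agree within the chosen margin. Otherwise, reformulate and test again, or report stiffness as a confound in the neurite comparison.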